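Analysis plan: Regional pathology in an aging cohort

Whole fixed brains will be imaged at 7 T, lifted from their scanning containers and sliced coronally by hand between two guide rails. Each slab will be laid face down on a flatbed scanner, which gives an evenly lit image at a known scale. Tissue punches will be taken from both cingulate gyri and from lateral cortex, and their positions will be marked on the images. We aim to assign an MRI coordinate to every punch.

Every flatbed image will be registered twice, once under a 3D mask of each hemisphere. Rails steady the blade, but the fissure can still change width and the hemispheres can apparently shift past each other. A flat cut may thus contain a depth step in MRI that one smooth surface would miss.

Images will be converted to grayscale at MRI resolution and matched by modality independent neighborhood descriptors. Each fit will proceed through a rigid search, an affine stage and an in-plane warp with about 32 Gaussian radial basis control points. It will end with simultaneous optimization of in-plane and depth displacements, letting depth replace spurious stretching. Bounds will accommodate depth shifts of at least 7 mm.

Punch coordinates will come from T(x) = w(x)T_left(x) + (1 − w(x))T_right(x), where w declines smoothly from one to zero across the midline. We will tune this unvalidated transition for callosal alignment without folding.

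Because evidence for blending is only visual, we will inspect contours and Jacobians and report error at withheld landmarks, separately for cingulate and lateral cortex.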